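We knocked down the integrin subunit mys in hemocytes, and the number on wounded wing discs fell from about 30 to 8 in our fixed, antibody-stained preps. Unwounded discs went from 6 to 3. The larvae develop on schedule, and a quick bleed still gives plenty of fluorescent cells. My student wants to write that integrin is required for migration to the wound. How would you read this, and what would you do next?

I wouldn't write "migration" yet. You have shown that fewer hemocytes remain on discs after staining, and my first reading is weaker adhesion. Cells lacking integrin could arrive normally, then detach in the larva or during your washes. The drop on unwounded discs fits that, and wounding still raises counts nearly threefold, against fivefold in controls. Larval hemocytes can also reach wounds by capture from the circulation, without crawling there.

I would work through these in order:

1. Test for loss during processing. Image wounded discs of both genotypes live, immediately after gentle dissection, then recount the same discs after fixation, after each of five gentle 10 minute washes, and after staining. About 15 per genotype is a reasonable start, with unwounded discs to measure background sticking. If the gap appears mainly after washing, that suggests an attachment defect, and the difference in retention is itself a result. Don't simply switch to unwashed counts, since a variable load of loose cells can hide real differences. Three or four washes may clear that background, but this varies between labs and may differ for wounds, so check it against your own series.

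2. Separate arrival from retention, especially if the gap is there from the start. Film wounds in immobilized, intact larvae, taking frames every 30 to 60 seconds for an hour or so once accumulation begins. Normal arrivals with short stays indicate poor retention, fewer cells stopping from the flow indicate poor capture, and slower or less directed crawling supports migration. If filming is impractical, try reporter preps with identical gentle washes at 1, 3 and 6 hours, though these won't prove migration.

3. Count the available cells properly. Normal development and a good bleed argue against severe depletion, but could hide a twofold drop. Count circulating and sessile cells separately, since dislodged sessile cells can make a bleed look healthy.

Before publishing, confirm the knockdown with anti-Mys staining and repeat with a second RNAi line. Knocking down talin (rhea) is a useful independent test of the pathway.

For now, your student can write: "Hemocyte-specific knockdown of mys reduced the number of wash-resistant hemocytes on wounded wing discs in fixed preparations." Report the unwounded counts alongside it, with the number, duration and agitation of the washes.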